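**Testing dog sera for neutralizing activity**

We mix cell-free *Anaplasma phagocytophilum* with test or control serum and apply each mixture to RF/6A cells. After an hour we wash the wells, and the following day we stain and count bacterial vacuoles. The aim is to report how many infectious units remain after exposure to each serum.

1. Use antibiotic-free medium for the first 16 h, so that vacuoles become countable.
2. At 16 h, add chloramphenicol (34 µg/ml) to every well, including controls. Otherwise, vacuoles begin emptying and reseeding at about 18 h, leaving counts severalfold low.
3. Keep the drug on until fixation at 24 h, so that each vacuole represents one unneutralized infectious unit.
4. Look for clusters of single-bacterium vacuoles, because this timing is established for only one strain. If they appear, locate release by transferring hourly supernatants to fresh cells, and treat two hours before it begins.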